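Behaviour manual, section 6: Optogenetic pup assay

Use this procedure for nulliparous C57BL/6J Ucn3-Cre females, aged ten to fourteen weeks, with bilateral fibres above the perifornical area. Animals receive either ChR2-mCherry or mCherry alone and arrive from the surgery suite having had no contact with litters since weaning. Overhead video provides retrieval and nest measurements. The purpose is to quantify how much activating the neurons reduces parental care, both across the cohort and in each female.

The customary approach is to establish a steady baseline and then stimulate. In virgins, however, even one unstimulated introduction to pups can establish parenting that this stimulation no longer overrides, so susceptible females appear resistant.

1. Keep females pup-naive, and habituate them only to the room and patch cord. Familiarisation and screening for retrievers provide the same learning as a baseline.
2. Run laser ON, OFF, ON at one-day intervals, with identical order and light in mCherry controls. This is the critical step. Do not counterbalance, because half the cohort would meet pups unstimulated first.
3. Put two pups aged one to four days opposite the home-cage nest. Allow five minutes from first snout contact and remove them promptly, to limit learning. End the test immediately if a pup is bitten.
4. Log pups retrieved, latency, nest time with pups and investigation bout length. Keep non-retrievers with censored latencies, as they may be the most affected animals.
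5. Test the group-by-session interaction. Expect controls to improve and ChR2 females to worsen in session three. Complete the series even if session one is unremarkable, since there may be no overall group effect.
6. Calculate d = OFF − second ON for fraction retrieved and fraction of time in the nest with pups. Correct for practice with z = (d − mean control d)/s, where s is the pooled within-group standard deviation of d. Average the two values. Higher scores indicate greater suppression.
7. Confirm that controls improved, and compare groups during OFF, because lingering suppression shrinks scores. Rule out locomotion, viral expression and fibre placement as explanations.
8. Before treating scores as traits, check that they vary more in ChR2 females and agree with latency changes. Each rests on one noisy contrast, and the formula is unvalidated.

This design cannot distinguish acute from cumulative effects. Evidence for the order effect is thin and clearest for latency, so pilot both orders when adapting it to another circuit.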